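A mouse geneticist naturally assumes that a fluorescent reporter stays dark until an enzyme removes its stop signal. The Ai65F reporter, however, labels some gut and airway vessels without that enzyme, for unknown reasons, suggesting gene expression where there may be none.

Likewise, yeast engineered to secrete protein abundantly when given methanol can stain just as darkly without it. Probably a trickle of production accumulates and saturates the sensitive stain. Whatever their mechanisms, both systems give a signal while nominally off.

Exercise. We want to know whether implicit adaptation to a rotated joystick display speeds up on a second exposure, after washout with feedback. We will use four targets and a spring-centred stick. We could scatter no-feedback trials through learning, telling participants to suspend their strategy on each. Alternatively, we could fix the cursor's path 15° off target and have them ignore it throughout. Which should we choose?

Solution. The instruction to suspend aiming corresponds to the stop signal or the missing methanol, and the scattered trials collect whatever escapes. In reaching, aiming is far greater early in relearning, so leakage probably creates apparent implicit savings where none exists. Suspect this with joysticks too, although confirming it would require comparing both designs.

Choose the fixed path, which demands no switching of strategy. Run 80–100 cycles per exposure, then ten without feedback, and check that participants deny re-aiming. One further precaution is particular to motor learning. Washout feedback reduces subsequent adaptation, so evaluate a smaller second response against a first-exposure group with matched normal-feedback practice.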